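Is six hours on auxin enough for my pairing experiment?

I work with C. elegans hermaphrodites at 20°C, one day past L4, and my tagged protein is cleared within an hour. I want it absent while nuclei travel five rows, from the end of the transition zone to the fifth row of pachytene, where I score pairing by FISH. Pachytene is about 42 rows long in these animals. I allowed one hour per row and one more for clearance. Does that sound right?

Locate your path relative to the end of pachytene first, because that determines which speed applies. Your nuclei go from about 42 rows before the end to about 37. That is all early prophase, where one row per hour is a reasonable approximation, so go ahead with six hours.

The rule causes trouble when nuclei cross the last 20 or so rows of pachytene. They slow to about 0.8 rows per hour there, and to about 0.57 over the final 12. A path through those regions takes roughly one and a half times as long as the rule suggests, and has to be timed region by region. Your nuclei will be fixed well before they get that far.

Around the exit from the transition zone, the speed is about 1.2 rows per hour. Five rows would take a little over four hours, compared with the five you allowed. The difference amounts to about one row, which is similar to the uncertainty in marking the transition zone boundary by eye. Keep your hour for clearance, include the usual control without auxin, and score as planned.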